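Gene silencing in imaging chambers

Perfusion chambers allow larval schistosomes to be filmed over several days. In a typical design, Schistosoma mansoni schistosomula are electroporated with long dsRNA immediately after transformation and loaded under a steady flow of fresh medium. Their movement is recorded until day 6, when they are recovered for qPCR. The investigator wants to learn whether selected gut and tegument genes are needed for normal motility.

Perfusion acts as a wash, and these larvae respond mainly to dsRNA that stays around them, probably through early ingestion. A pulse alone leaves gut transcripts largely intact and roughly halves tegument transcripts, while soaking alone ordinarily reduces both by over three quarters.

Omit electroporation and maintain 30 µg/ml dsRNA in the perfusate, Basch Medium 169 with 5% serum, throughout the six days. Outcomes are inconsistent across laboratories, so before interpreting movement, confirm knockdown in the chamber against an irrelevant dsRNA and a static soak of about 400 worms in 1 ml.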